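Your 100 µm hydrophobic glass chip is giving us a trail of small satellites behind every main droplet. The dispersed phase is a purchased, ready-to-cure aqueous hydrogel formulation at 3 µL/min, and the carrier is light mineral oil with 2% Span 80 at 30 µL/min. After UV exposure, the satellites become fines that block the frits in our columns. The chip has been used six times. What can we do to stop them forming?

Try lowering the oil to 10 µL/min and the aqueous phase to 1 µL/min. Mineral oil is viscous, and 30 µL/min through a 100 µm junction probably puts you near jetting, where each drop pulls out a long thread that breaks into satellites. Let the flows settle, then reduce the oil further until drops pinch off at the junction. They will be somewhat larger, so you may need a smaller junction if size is critical.

If satellites persist, run plain water at the same settings with the lamp off and watch the pinch-off:

- If water runs cleanly, the formulation is the likely cause. Dissolved polymers form an elastic filament that breaks into a string of small drops. Dilute it by 10 to 20% if your gel specification allows, warm it if it is gelatin based, or ask its supplier for a lower molecular weight grade.
- If fresh formulation also runs cleanly until the lamp is on, stray UV is starting the cure early. Cover the chip, syringe and feed line with foil, and move the exposure further downstream.
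- If water clings to the walls or leaves a tail along them, the coating is fouled or worn. Six runs would not normally wear it out, but cured residue can change the wetting. Flush with water and then isopropanol, dry, and prime with oil first. Recoat or replace the chip if it still wets.

Should none of that help, try a thinner carrier such as hexadecane with 2% Span 80, kept above 20 °C so it stays liquid. This reduces the drag on the thread and usually allows faster production.

A single tiny satellite can remain even with good dripping, so remove fines before packing. Wash the cured beads into buffer with 0.1% Tween 20, then rinse them on a mesh with openings about half their diameter. Alternatively, let them settle and pour off the supernatant three or four times. Either should also rescue the batches you have already made.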